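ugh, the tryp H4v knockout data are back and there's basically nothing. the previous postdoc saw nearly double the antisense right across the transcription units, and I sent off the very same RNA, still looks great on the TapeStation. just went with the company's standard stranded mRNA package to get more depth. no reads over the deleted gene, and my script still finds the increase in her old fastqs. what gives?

My bet is the library prep. A standard stranded mRNA package means poly(A) selection, and she probably used rRNA depletion. In bloodstream-form T. brucei, H4v loss raises antisense across whole units in depleted libraries but barely changes poly(A) libraries, probably because oligo(dT) captures only a small fraction of antisense RNA. More depth won't bring the rest back. The same intact RNA, the confirmed deletion and your script working on her data leave little else to blame.

Check her methods or order form, and ask the company which kit they used. If her records are missing, compare wild-type antisense, snoRNAs and other non-polyadenylated RNAs between datasets. They should be much more abundant in hers if she used depletion.

If so, resend knockout and wild-type RNA for stranded, rRNA-depleted sequencing with random priming, ideally matching her protocol and depth. Usually 100 to 500 ng of DNase-treated RNA per sample is enough, and the company may still have your leftovers. Make sure the depletion probes cover trypanosome rRNA, including the fragmented large subunit, because mammalian kits remove it poorly.

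For a cheap check first, or if she also used poly(A) selection, run strand-specific RT-qPCR at three of her strongest regions, comparing total and poly(A)-selected RNA with no-primer and no-RT controls. Keep the new data either way, since an increase seen only in total RNA would suggest that the extra antisense is largely unpolyadenylated. For any uncharacterized termination mutants, make both library types, because depletion can miss the local antisense peaks that poly(A) selection reveals near termination sites, as after base J loss.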